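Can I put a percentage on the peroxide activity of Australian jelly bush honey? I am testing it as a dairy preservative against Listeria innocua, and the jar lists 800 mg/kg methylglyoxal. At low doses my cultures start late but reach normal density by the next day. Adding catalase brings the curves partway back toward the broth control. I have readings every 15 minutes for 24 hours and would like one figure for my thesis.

You need another pair of curves first. Catalase can relieve some of the inhibition caused by methylglyoxal (MGO) alone, so your shift may overstate peroxide.

Make artificial honey containing 800 mg/kg MGO. Dilute it exactly like your sample, and run both with and without catalase for 24 hours. Keep working with timing, since these honeys mainly prolong lag at low doses.

For each well, find the time to 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to get the delay, D. Leave out wells that never cross, reporting them as over 24 hours. At each dose, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase).

Your peroxide share lies roughly between (P − R)/D(honey) and P/D(honey). If P does not exceed R beyond replicate error, you have not demonstrated one. This range is unvalidated and assumes that delays add and that MGO acts alike in both mixtures, so also measure peroxide directly in the diluted honey.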